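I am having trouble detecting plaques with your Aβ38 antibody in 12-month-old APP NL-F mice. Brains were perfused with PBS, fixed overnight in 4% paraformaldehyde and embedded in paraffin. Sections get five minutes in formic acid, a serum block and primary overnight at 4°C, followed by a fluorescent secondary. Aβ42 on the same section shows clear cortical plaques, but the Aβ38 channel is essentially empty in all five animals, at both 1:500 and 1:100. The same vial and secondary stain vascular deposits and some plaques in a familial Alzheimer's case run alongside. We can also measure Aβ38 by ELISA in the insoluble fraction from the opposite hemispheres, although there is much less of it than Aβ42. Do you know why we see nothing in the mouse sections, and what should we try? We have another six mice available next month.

I suspect the fixation first. In NL-F paraffin sections, paraformaldehyde followed by formic acid can leave Aβ38 undetectable while Aβ42 stains well, and Bouin's fluid can preserve the signal. Mouse plaques may be too weakly fixed to withstand the acid, though the mechanism is uncertain. Your human control shows that the antibody and secondary work, but human plaques tolerate this treatment better.

Use two or three of next month's mice to check. Perfuse with PBS, then fix one hemisphere in Bouin's for 24 hours at room temperature and the other in paraformaldehyde. Buy Bouin's ready-made and don't let it dry out, as dry picric acid is explosive. Wash in 70% ethanol, embed, give four minutes in 98% formic acid, and stain and image the pairs identically. If Aβ38 appears with Bouin's, use it for the rest.

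The next possibility is too little Aβ38 to see with a standard fluorescent secondary. NL-F deposits are dominated by Aβ42, and ELISA can detect pooled peptide that is too dilute to see in any one plaque. Less likely, the Aβ38 end is still buried, or the Aβ42 antibody is blocking access to it.

Meanwhile, test those three on your existing blocks. Stain for Aβ38 alone at 1:500, with and without pH 6 citrate at 95°C for 20 minutes before the formic acid, each with your usual secondary and with HRP and tyramide amplification. Quench endogenous peroxidase first, and check leptomeningeal vessels as well as plaques. Signal that needs amplification points to little Aβ38 remaining, improvement with heat points to masking, and recovery simply from omitting anti-Aβ42 points to competition. For the double stain, you would then develop Aβ38 first.

Include the human case, a wild-type mouse and a no-primary control. Amplification can expose slight cross-reactivity with abundant Aβ42, so confirm that preabsorption with Aβ38 peptide removes any new signal and Aβ42 peptide does not. It is also worth running Aβ42 alone in the Aβ38 ELISA, at the concentration in your extracts, to check that reading.

If the Bouin's tissue is also blank, age some mice to 18 months or more if you can, or try lightly fixed frozen sections from one or two. If those are also negative, report Aβ38 as below the detection limit of immunostaining and use the validated ELISA for quantification.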